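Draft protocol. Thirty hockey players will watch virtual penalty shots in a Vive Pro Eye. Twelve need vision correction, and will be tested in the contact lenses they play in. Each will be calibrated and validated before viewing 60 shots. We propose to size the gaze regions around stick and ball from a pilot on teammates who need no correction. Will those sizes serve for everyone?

Comments. Borrowing error margins from another group is risky when that group wears less equipment, since added objects can push soft parts across a sensor's light source. In this headset, glasses can fold the rubber flaps over the illuminators, probably causing calibration failures. Even with the flaps down and the headset warmed against fog, glasses give poorer data, so a pilot without them would yield regions that are too tight.

All of that requires spectacles, however. Contact lenses cannot touch the flaps, and their wearers track comparably to people needing no correction. The proposed pilot is suitable.

1. Fit and calibrate the pilot players normally.
2. Measure error with head-fixed targets spanning the stimulus positions and depths.
3. Set one set of region sizes and apply it to all thirty players.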